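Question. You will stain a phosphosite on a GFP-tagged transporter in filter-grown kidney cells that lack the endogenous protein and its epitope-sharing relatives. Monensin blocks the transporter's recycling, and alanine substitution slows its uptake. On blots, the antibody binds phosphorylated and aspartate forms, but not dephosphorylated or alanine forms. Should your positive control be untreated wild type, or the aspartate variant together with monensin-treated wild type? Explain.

Model answer. Staining of endogenous relatives can be dismissed, because the cells have none that share the epitope.

The important feature is that the probe sees only a reversible state of a mobile protein. Where that state accompanies removal from a surface and ends soon afterwards, the surface can be rich in protein but poor in epitope. Slow uptake of the alanine variant suggests that the phosphorylated transporter may be a brief endosomal population. This is only a suspicion, drawn from the probable behaviour of a plant kinase, but if it holds, untreated wild type would make successful runs look like failures.

The second option is better. The aspartate variant is recognised and cannot be dephosphorylated, so it may stain at a surface where wild type does not. It tests detection only. Holding wild type inside with monensin tests whether a phosphorylated pool can be accumulated to visible levels.

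Include untreated wild type for comparison, and give alanine and untransfected cells the same monensin exposure. Measure intensity and GFP overlap separately at the surface and inside. If the suspicion is right, the mimic should follow its tag and treated wild type should gain internal staining, with no comparable gain in the negatives. Confirm this across independent runs before fixing thresholds.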